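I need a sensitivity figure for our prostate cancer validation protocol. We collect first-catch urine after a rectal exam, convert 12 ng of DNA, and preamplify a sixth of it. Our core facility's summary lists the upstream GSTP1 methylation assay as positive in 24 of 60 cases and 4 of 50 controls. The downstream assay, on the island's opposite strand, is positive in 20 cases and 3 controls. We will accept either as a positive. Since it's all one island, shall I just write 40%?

Write about 54% as a provisional forecast, with specificity near 88%. Your preamplification receives only about 600 copies of each target before losses, and few are from tumor, even after the exam. Separate regions and converted strands drop out separately, so the downstream positives are unlikely to sit neatly within the upstream ones.

Independence predicts U = 24 + 20 − (24 × 20)/60 = 36 cases. Men who shed more tumor DNA tend to be positive twice, so reduce the gain modestly: 24 + 0.7 × (36 − 24) gives about 32 cases. For controls, independence gives 6.8 and the discount gives about 6, compared with 4 for the upstream assay alone.

The factor 0.7 is weakly established and varies widely between pairs. Ask the core for individual calls, count the cases C positive by either assay, and calculate your own factor as (C − 24)/12, bootstrapping patients for an interval.

If the added cancers justify the added false positives, keep both assays, score GSTP1 once using the stronger signal, and recheck your panel threshold.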